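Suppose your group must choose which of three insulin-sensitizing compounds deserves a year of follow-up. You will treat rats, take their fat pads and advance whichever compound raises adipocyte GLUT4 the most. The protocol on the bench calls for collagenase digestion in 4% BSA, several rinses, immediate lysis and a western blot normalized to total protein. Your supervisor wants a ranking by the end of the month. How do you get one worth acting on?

A fat cell is mostly lipid, with very little protein, so leftover albumin can make up much of your denominator. Rinsing won't reliably get rid of it. It dilutes real GLUT4 signal and can add a false band nearby, so uneven carryover could pick your winner for you.

Since you are lysing immediately, keep BSA out from the digestion onward, and rank the compounds using those lysates. Will you lose cells? Apparently not, though that has barely been tested. Divide one fat pad, prepare it both ways and compare yields first.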